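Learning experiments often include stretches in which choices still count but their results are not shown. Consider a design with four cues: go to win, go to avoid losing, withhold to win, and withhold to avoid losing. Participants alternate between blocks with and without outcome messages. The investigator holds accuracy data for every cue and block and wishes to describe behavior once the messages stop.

Such stretches should not be assumed to reveal learning neutrally. Cues keep their value when outcomes vanish, and the measured tendency to act for reward and withhold under threat, called Pavlovian bias, should be predicted to grow.

Writing the four accuracies in the order above as GW, GA, NW and NA, calculate B = (GW − GA) + (NA − NW) for each person and block. Compare block types in a mixed model that adjusts for block number, then examine each component.

The arithmetic explains why the components matter. When pressing declines mainly for loss cues, GA falls and NA rises. Both movements enlarge B, yet they largely cancel in overall accuracy, which may even improve.

A larger B does not establish its own cause. Invisible consequences may reduce perceived control and favor Pavlovian responding. Alternatively, people may grow generally reluctant to press while GW remains near ceiling. Distinguishing these accounts requires measuring control and comparing models in which go bias, Pavlovian weight or both change between block types. Evidence for the increase is sparse and may not extend to patients or unpaid blocks.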